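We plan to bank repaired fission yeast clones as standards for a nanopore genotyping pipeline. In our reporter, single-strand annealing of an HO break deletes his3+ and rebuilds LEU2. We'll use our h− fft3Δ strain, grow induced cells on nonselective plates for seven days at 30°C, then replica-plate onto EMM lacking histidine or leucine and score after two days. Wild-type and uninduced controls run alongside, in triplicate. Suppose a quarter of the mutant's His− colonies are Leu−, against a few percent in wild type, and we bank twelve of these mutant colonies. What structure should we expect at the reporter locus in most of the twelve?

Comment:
The tempting interpretation is that losing Fft3 impairs resection, so breaks that would have annealed instead end as deletions removing his3+ without rebuilding LEU2. But our evidence would be failure to grow on two plates, and we need to ask how well that predicts DNA structure.

End joining could give that phenotype, provided it disabled his3+, and larger rearrangements could too, provided they spared essential genes. Yet slower resection need not prevent annealing. Once both repeats are exposed, the ordinary product remains the easy outcome, and many cells that never get there will simply die. Aberrant repair is possible, but a resection defect alone does not predict it in a quarter of His− survivors.

Could the mutant just transfer badly from week-old colonies, or grow poorly on EMM? Either would mimic a double auxotroph. However, uninduced mutant colonies of the same age should expose that by failing on the plate lacking histidine, as they would expose prior loss of the reporter. What they cannot test is growth supported by a newly rebuilt LEU2, because they do not have one.

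That gap matters. LEU2 is a budding yeast gene standing in for leu1+, and a single copy can complement with little margin. Fft3 also maintains chromatin boundaries and influences nucleosome turnover, so its absence could leave a resected and reassembled locus poorly expressed. With only two days to grow, a correctly repaired colony could then score Leu−. Wild-type controls would miss this, and triplicates would faithfully repeat it.

Our forecast is therefore that most of the twelve will carry the normal annealing product, with his3+ deleted and LEU2 structurally intact. We hold that only as somewhat more likely than not, since real deletions remain credible. Before banking, we will amplify across the whole reporter from a purified isolate of each and Sanger-sequence the product, labelling standards by sequence and withholding any that fail to amplify. Otherwise, correct nanopore calls could be counted as pipeline errors.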